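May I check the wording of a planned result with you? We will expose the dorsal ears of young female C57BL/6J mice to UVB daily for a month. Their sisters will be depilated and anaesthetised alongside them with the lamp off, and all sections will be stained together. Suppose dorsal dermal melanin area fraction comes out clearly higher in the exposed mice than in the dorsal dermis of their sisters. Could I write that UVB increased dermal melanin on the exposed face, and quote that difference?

Yes, you could. These estimates become inflated when the irradiated ear's own shaded face is used as the baseline, because its dermal melanin declines below unirradiated levels in this model. Your baseline comes from the same face in matched, lamp-off animals, so the shaded face never enters the calculation. Your sentence also concerns only the exposed face, so it doesn't need the two-face total that a claim of overall gain would require.

Subtract the sisters' mean from the exposed group's mean, attach a confidence interval, and keep your sentence as it is.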